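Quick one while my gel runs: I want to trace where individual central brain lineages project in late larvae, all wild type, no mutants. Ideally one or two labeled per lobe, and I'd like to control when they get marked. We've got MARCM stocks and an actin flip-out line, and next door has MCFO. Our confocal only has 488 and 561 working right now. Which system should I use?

Use the actin flip-out line with hs-FLP. Heat shock timing sets when lineages are marked, its length sets how many, and one color is enough for one or two per lobe. If it's a GAL4 flip-out, use UAS-mCD8::GFP so the tracts label well.

Collect eggs for about four hours at 25°C and heat shock just after hatching in a 37°C water bath. Try 5, 10 and 15 minutes alongside an unshocked control, since flip-out is efficient and FLP stocks vary. Dissect wandering third instars and keep whichever dose gives the right density. Later shocks label only the later-born part of each lineage.

Image GFP on 488, and use 561 for anti-Neurotactin (BP106), which shows the secondary tracts so you can identify lineages against published maps. Take roughly 1 µm steps, and look for a large neuroblast with its cluster of progeny and bundled tract. Actin will also label some glia and isolated neurons, so mount extra brains, with spacers to avoid squashing them.

If even the shortest shock labels too much, or glia obscure the tracts, switch to MARCM with a wild-type FRT chromosome. Its induced clones only arise from dividing cells, and 30 to 60 minutes at 37°C after hatching is a reasonable start. Check unshocked brains here too, because central brain neuroblasts can silence tub-GAL80 and light up without recombination. Those lineages are fine to trace, but they add to your count per lobe and you won't know when they were marked. MCFO is better for separating neighboring cells or lineages, but two lasers leave you just one color once you include the landmark stain.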